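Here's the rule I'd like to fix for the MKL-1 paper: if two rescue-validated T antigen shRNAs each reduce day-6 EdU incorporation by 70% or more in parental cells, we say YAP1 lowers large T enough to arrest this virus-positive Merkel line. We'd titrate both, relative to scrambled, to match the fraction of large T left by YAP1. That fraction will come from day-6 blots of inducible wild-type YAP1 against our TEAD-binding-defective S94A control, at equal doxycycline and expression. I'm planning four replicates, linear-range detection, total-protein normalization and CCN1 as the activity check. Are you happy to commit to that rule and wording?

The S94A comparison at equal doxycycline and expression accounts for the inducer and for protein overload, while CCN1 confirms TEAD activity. That makes it a good test of whether TEAD binding matters. Your sentence, however, needs the distance large T falls from its normal level, and S94A supplies that level only if it has no effect of its own. It is still an overexpressed protein with its other binding domains intact, and nothing in your plan tests its neutrality.

Reasoning takes me only as far as that doubt. The experimental evidence, which is limited, is that this mutant can push large T up in virus-positive Merkel cells while wild type pushes it down, for reasons that remain unknown. Your ratio would count both movements as repression. You would then knock large T down further than YAP1 does, and could obtain an arrest that the real reduction would not cause. Blotting S94A beside a neutral control would show whether this applies to your lines.

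I would commit only after changing the denominator. Include a same-vector inducible GFP line at equal doxycycline in the four day-6 replicates, and report wild type and S94A against it separately. Match both hairpins to the wild-type/GFP fraction before applying your 70% criterion.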